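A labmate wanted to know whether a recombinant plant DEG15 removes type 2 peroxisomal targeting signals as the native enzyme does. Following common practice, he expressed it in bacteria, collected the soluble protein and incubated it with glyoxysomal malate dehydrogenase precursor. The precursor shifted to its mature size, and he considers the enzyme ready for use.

Require cleavage of both thiolase and glyoxysomal citrate synthase precursors before using this enzyme. The substrate he chose is too forgiving: unrelated proteases can mature it in a tube, and so can DEG15 that has only general proteolytic activity. His shift establishes that something in the preparation cuts protein.

For each of the two precursors, mix equal 10 µL volumes of labelled substrate and newly purified enzyme. Hold them at 30°C, taking three-hour and overnight samples, with either 2 mM calcium and calmodulin or 2.5 mM EDTA/EGTA. Look for a distinct band that aligns with the mature marker and is missing with buffer or inactive enzyme. Both substrates must show it, and suppression by chelators is further evidence. These conditions remain unproven, so try them with dimer isolated from plants where possible.

He should anticipate a negative answer, as soluble bacterial DEG15 can lack specific activity even when given calcium and calmodulin. If that happens, the next move is to test his construct by complementing a deg15 knockout plant.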